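A knockout can accumulate less material from the medium than wild type, so an equal dose does not guarantee an equal internal load. Even when fed, TFEB/TFE3 double-knockout mouse fibroblasts accumulate less dextran. Given liposomes carrying an oxidized cholesteryl ester, wild-type cells gain cholesterol and develop enlarged, poorly working lysosomes. The knockouts gain no detectable cholesterol and show neither defect. The likely explanation is that little of the lipid gets in, although the knockouts could instead admit it and clear it faster.

The usual design gives both lines the same dose and credits the missing genes with driving the response, which risks mistaking failed delivery for protection. Be alert whenever cells must internalize a treatment and a line lacking a lysosomal or trafficking regulator fails to respond.

1. Results on uptake in these knockouts differ between labs, so check your own cells first. Measure the cargo in both lines at your endpoint, as treated minus vehicle content per milligram of protein, with dextran accumulation alongside. Total cholesterol is a workable but indirect measure for cholesterol-based cargo, since damaged lysosomes can also accumulate lipid from the medium.

2. Base your decision on the cargo itself, because general measures of uptake do not all agree. In these knockouts, albumin uptake is only slightly lower, and some scavenger receptors are more abundant while another is less so.

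3. If the knockout holds less, the first thing to try is matching the internal load. Run a dose and time grid with matched vehicle controls, extending to higher doses for the knockout. Compare responses at doses that give both lines the same load, ideally at several levels. If no such doses exist, try another delivery route, or load the cells before depleting the factors.

The deficit is known in one pair of lines, for dextran and for cholesterol gain after this lipid treatment. With other lines, cell types, regulators or cargoes, measure the load before trusting an equal dose. Keep equal dosing if the loads agree, or if you want the genes' total effect, including uptake. Otherwise, treat their role after uptake as unresolved until you can compare responses at the same load.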